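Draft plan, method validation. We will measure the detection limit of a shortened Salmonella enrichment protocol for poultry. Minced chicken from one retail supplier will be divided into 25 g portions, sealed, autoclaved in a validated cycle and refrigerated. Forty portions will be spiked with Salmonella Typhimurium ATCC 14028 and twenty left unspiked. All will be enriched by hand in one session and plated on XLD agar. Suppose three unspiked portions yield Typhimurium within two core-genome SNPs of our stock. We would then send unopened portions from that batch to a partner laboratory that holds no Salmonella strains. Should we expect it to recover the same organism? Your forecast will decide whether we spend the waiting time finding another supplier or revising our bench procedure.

The three isolates are within two SNPs of the strain you were handling that day, in a session where forty spiked portions sat alongside twenty blanks. The chicken had also been sealed and autoclaved. That points to transfer at the bench, which would leave the unopened portions negative.

For the partner to recover the same organism anyway, it would have to be alive inside the sealed bags. One route is contaminated chicken surviving the autoclave. Retail poultry can certainly carry Typhimurium, but Salmonella forms no spores and should not survive a validated cycle in 25 g portions. Even a failed load would not explain why a supplier's strain was practically identical to your stock. ATCC 14028 has relatives outside laboratories, but this explanation needs both a sterilization failure and a remarkable coincidence.

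The more credible route is your own strain entering the bags after autoclaving, through bad seals in a shared refrigerator. That requires both leaking packs and escaped culture, and nothing you describe suggests either. It would also still be a problem in your laboratory, which a new supplier would not cure.

A sequencing mix-up could produce the close match, but it would not explain why the blanks grew Salmonella in the first place. Contaminated broth or mislabeled portions could, and both would also leave the unopened material clean. Meanwhile, ordinary carryover needs very little. Enriched cultures can hold hundreds of millions of cells per milliliter, and a trace on a glove or pipette barrel could produce just this scattering of positives.

I expect the partner not to recover the organism, and I would put that at better than 95 percent. Keep the supplier and spend the wait revising the bench procedure, so that spiking and handling of enriched cultures are physically separated from the setup of uninoculated portions. Then repeat the detection-limit run with coded blanks interspersed among the samples, because the same carryover could have made low-dose portions falsely positive and flattered the method. A negative result from the partner will fit this explanation, but the clean repeat is what will show that you have fixed it.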